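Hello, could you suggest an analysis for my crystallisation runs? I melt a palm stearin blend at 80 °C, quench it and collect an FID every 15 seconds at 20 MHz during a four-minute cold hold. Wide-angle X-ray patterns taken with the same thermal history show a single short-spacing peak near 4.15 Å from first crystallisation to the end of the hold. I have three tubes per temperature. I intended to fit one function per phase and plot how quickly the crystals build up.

Your intended fit is suitable. Using one function per phase becomes misleading when β or β′ crystals are present. A lone sinc describes them imperfectly, and the α Gaussian can absorb the difference, so α gets reported where there is none. That situation calls for added echoes and range-restricted distributions.

Your lone peak near 4.15 Å is the signature of α, and it stays that way throughout the hold. You have no detectable β/β′ signal to be misassigned, so I would proceed in the ordinary way.

1. Use the same receiver gain and dead time for every run, and allow enough recycle delay for the signal to recover. Note when the sample actually reaches the holding temperature.
2. Fit each FID to S·exp[−½(t/T)²] + L·exp(−t/TL), with positive parameters. The Gaussian is your α solid and the exponential is your melt. Leave out the sinc, since it has no phase to represent.
3. Count time from the excitation pulse, so that S and L are extrapolated through the dead time correctly.
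4. For the earliest scans, where the solid signal is weak, fix T at the value obtained from later scans at that temperature. This stops the fit from chasing noise.
5. Inspect the residuals for systematic structure, then calculate the solid signal fraction as S/(S + L).
6. Plot that fraction against time for each tube. Read off the onset and the time to reach half the final value, and report the mean and spread of your three tubes.

You can label these curves as α crystallisation and cite your diffraction patterns for the assignment. There is no need to repeat the runs with an echo train. Revisit the model only if you extend the hold or warm the samples and new reflections appear, such as those near 3.8 or 4.6 Å.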